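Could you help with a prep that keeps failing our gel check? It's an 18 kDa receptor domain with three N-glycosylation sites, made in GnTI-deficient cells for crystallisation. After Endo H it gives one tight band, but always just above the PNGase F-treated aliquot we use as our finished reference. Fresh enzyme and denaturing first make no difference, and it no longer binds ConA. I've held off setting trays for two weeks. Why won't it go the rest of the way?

Your digest is almost certainly finished, and I'd set trays. Endo H cuts between the two core GlcNAcs, leaving one on each occupied asparagine, whereas PNGase F removes the whole glycan. Three residual GlcNAcs add about 610 Da, which can be visible on an 18 kDa protein. PNGase F also converts those asparagines to aspartates, which can alter mobility, so your reference marks an endpoint that Endo H cannot reach.

The tight band, loss of ConA binding and lack of change with fresh enzyme or denaturation all support complete digestion. For confirmation, get an intact mass. Expect the sequence mass plus 203 Da per occupied site, less 2 Da per disulfide. Keep an aliquot of this batch as your new gel reference.

Since the prep has waited two weeks, run the natively digested material over size exclusion to remove aggregates and released glycans, then start screening at around 10 mg/mL. Ordinary Endo H is about 29 kDa and may overlap your peak, so use ion exchange if needed, or the larger MBP fusion next time. The remaining GlcNAcs often help solubility, so I'd only try native PNGase F digestion or site mutants if the screens fail.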